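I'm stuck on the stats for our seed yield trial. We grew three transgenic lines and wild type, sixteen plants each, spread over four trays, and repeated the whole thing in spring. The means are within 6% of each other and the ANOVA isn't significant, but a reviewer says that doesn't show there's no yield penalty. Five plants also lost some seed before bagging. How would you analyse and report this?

The reviewer is right, and what you need is a non-inferiority analysis, which asks how large a penalty your data can exclude.

Fit log seed yield with genotype and season as fixed effects and tray within season as a random block, assuming each tray held all four genotypes. If trays held single genotypes, the tray is your replicate. Check the genotype by season interaction, and show both seasons alongside the pooled result.

Compare each line with wild type using Dunnett-adjusted, one-sided 95% confidence bounds, back-transformed to percentages. Choose the largest acceptable loss on agronomic grounds, perhaps 10%, and state that it was set after the trial. A line passes only if its lower bound excludes that loss.

Exclude the five plants because their yields are known underestimates, list their genotypes, and show the analysis with them included as a sensitivity check. If the losses cluster in one line, consider shattering, which would itself be a penalty.

Plot individual plants and report: "Line A yielded X% of wild type (lower confidence bound Y%), excluding a reduction greater than Z%." If the bounds are too wide, say that no penalty was detected but losses up to Z% remain possible, and use the observed variance to size any further trial.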